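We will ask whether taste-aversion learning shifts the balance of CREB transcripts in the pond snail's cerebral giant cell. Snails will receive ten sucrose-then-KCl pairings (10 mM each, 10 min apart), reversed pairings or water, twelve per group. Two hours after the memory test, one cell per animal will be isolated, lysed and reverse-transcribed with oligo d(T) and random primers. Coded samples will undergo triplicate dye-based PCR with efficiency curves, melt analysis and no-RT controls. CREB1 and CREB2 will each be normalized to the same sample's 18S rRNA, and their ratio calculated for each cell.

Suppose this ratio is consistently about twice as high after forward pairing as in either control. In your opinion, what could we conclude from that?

Reference-normalized PCR was developed largely on bulk tissue and cultured cells, where template is plentiful and reference RNA per cell is assumed to be steady. A single giant neuron undergoing plasticity need not satisfy either condition.

Training could plausibly alter ribosome content, and a twofold fall in 18S would make an unchanged transcript appear to double. Here, however, both targets are divided by the same 18S measurement. Taking (CREB1/18S) over (CREB2/18S) leaves CREB1/CREB2, so even a large change in the reference cancels. It matters only when interpreting each gene separately.

Template abundance is a second consideration. Even a giant cell may contain few copies of a transcription factor's mRNA, and ten copies per reaction would give roughly 30% sampling variation. That mainly produces scatter. A consistent twofold difference from both controls across twelve animals per group is unlikely to arise this way, provided the signals fall within the range of the efficiency curves.

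The method also assumes that genomic DNA contributes little, whereas this neuron is highly polyploid. DNA would have to supply a substantial share of one target's signal to distort the ratio seriously. The no-RT controls test this directly, and a gap of five cycles or more would limit its contribution to about 3%.

With those controls satisfactory, the result would show that forward pairing shifts the balance of the measured transcripts about twofold toward CREB1 in this cell, two hours after testing. The reversed group shows that the shift depends on the order of pairing, beyond mere exposure to sucrose and KCl. This is consistent with a role in taste-aversion memory, assuming the snails learned. The ratio alone would not establish whether CREB1 rose or CREB2 fell, whether protein activity changed, or whether the shift reflects storage or recall of the memory.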